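Fixing endothelial cells can make them much stickier for microfilariae. In 24-hour static co-culture, ten minutes of prior fixation in 4% formaldehyde, or in 2% formaldehyde with 2.5% glutaraldehyde and 25 mM lysine, raises Brugia malayi binding to human umbilical vein endothelial cells tenfold or more. Using fixed cells as your only inert control could therefore mislead you about how cell activity affects attachment. Results differ between labs, so check this in your own system.

Fixation may cross-link or unmask binding sites, but this isn't established. Alternatively, living cells may actively limit attachment, in which case the increase reflects real inactivation.

1. Prepare an unfixed comparison. Treating confluent cells with 7.8 µM sodium azide for two hours at 37°C, followed by five warm phosphate-buffered saline washes, preserves the monolayer with no clear change in binding. This is workable but not shown to be a better control, because such a low, washed-out dose may leave cells active. Try titrating upward, although a dose that keeps cells both inactive and confluent for 24 hours isn't established.

2. Match worms and serum across arms, including serum type, concentration and heat treatment. Heat-inactivating the serum lowers binding to live cells.

3. Count binding to replicate live, fixed and azide-treated monolayers, and to coated cell-free wells with and without fixative exposure. After washing and at 24 hours, confirm coverage, worm motility and, in worm-free azide-treated wells, ATP depletion relative to live cells. This tests whether any increase is specific to fixation or also follows inactivation alone. If worms slow or fixative-exposed blanks bind more, suspect leftover azide or aldehyde, then wash further, quench any aldehyde and repeat. If azide-treated cells stay active, recover or detach, that arm is inconclusive.

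The increase is known for this parasite and cell type, apparently in 20% heat-inactivated fetal bovine serum, where baseline binding is low. It isn't established for intact serum, flow, lung endothelium, other parasites, lighter fixation or quenched monolayers. Fixation remains appropriate for imaging bound worms after unbound worms are removed, and for assessing coverage or morphology in worm-free monolayers.

Choose your control from the comparison. If only fixed cells bind many more worms than live cells, use the verified inactive, unfixed control. If both treatments raise binding, suspect lost cell activity and report both controls, remembering that dying cells also change their surface. If all monolayers bind similarly, clearly above background, fixed cells are acceptable for this readout. If the azide arm is inconclusive, measure attachment on live cells and draw no conclusion about cell activity from fixed ones.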